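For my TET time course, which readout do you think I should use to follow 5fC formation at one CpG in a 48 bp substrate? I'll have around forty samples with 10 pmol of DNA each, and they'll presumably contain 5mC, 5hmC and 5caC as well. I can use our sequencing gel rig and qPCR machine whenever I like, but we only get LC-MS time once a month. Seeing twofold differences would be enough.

Use piperidine cleavage of a fluorescently labelled substrate on your sequencing gel. Hot piperidine cuts at 5fC much more readily than at 5mC or 5hmC, forty samples fit on one or two gels, and twofold differences should be clear. Put a 5' FAM on the strand you're following, with the CpG off centre. You'll need a fluorescence imager, and if your substrate is already made without a label, SYBR Gold staining is a less quantitative option.

Quench each time point with EDTA, digest with proteinase K and clean up on an oligo spin column promptly, since iron and ascorbate can nick DNA. Heat 2 to 3 pmol in 50 to 100 µL of fresh 1 M piperidine at 90 °C for 30 minutes in screw-cap tubes. Dry, then dry twice more from water to prevent smearing. Load about 1 pmol in formamide on a 15 to 20% urea gel and measure the cleaved band as a fraction of the lane.

Cleavage is incomplete, so process standards containing 0, 5, 10, 25, 50 and 100% synthetic 5fC in the same sequence with each batch. Include 5hmC and 5caC controls to measure any contribution from them, particularly for late points when 5caC may dominate. A no-enzyme sample gives the background, and loss of the band after sodium borohydride reduction confirms it is 5fC. Run these before committing your samples.

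If sensitivity is poor, use thymine DNA glycosylase followed by hot NaOH. It removes both 5fC and 5caC, so run each sample with and without borohydride and take the difference as 5fC. I'd skip qPCR, because the substrate is awkwardly short and twofold is only one cycle.

Freeze the remainder and take five or six samples to your monthly LC-MS slot for nucleoside analysis of all four forms. Because 5fC is an intermediate, a low signal can mean either little oxidation or rapid conversion to 5caC, so sample densely early on.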